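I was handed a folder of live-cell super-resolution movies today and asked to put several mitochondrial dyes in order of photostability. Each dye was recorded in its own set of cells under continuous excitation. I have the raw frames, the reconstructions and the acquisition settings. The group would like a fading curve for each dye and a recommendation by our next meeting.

My first thought is to circle each cell and plot its brightness. But that assumes the dye stays where it started. Light damages mitochondria, and escaped dye can settle in the endoplasmic reticulum, still glowing inside my circle. Subtracting the empty field won't remove it. I could end up recommending the worst leaker, so above all I need to know what remains in mitochondria at each moment.

I'll first check that the dyes had equal illumination and similar initial brightness. If reconstruction rescaled the frames, I'll take intensities from averaged raw images.

Since mitochondria move, every frame needs its own mask. I'll blur a copy slightly in Fiji and run Otsu afresh on each frame, with the same rule throughout. Holding the threshold constant would keep only the brightest survivors and understate fading. I'll inspect masks from the beginning, middle and end. If they pick up reticulum or miss dim mitochondria, I must truncate the curve or use an independent mitochondrial marker.

Then I need four means from the unfiltered pixels: M inside the mask, C inside a fixed cell outline, O in cytoplasm outside a slightly enlarged mask, and B beside the cell. Retention at frame n is [M(n) − B(n)]/[M(1) − B(1)]. I'll overlay the same calculation for C and tabulate when mitochondrial retention reaches 0.8 and where it finishes, since dyes may diverge late.

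Misplaced signal gets its own plot, (O − B)/(M − B). An upward trend, early brightening or C outlasting M would make me request line profiles in cells expressing a reticulum marker. For damage, I'll measure full width at half maximum across reconstructed mitochondria and note when it has grown by a quarter.

Neither this segmentation nor the ratio is an established standard, so I'll nudge the thresholds and see whether my order holds. I'll call the result usable signal, because it mixes bleaching, leakage and swelling. Pure bleaching would require immobilized dye.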